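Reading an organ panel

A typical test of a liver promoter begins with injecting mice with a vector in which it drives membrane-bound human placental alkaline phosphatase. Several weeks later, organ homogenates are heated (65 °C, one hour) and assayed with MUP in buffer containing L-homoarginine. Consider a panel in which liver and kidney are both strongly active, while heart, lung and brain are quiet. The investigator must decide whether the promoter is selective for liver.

Mouse kidney can show high phosphatase activity under these conditions even when no vector has been given. The renal value is therefore presumed to be background until shown otherwise. Because this background is poorly characterized, measure it in several vehicle-treated kidneys and subtract their protein-normalized mean from the treated mean. Accept renal expression only when an excess remains and histochemical staining or reporter mRNA confirms it. Equally high controls with negative staining justify excluding kidney from the comparison, with an explanation. Without these checks, its status remains open.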